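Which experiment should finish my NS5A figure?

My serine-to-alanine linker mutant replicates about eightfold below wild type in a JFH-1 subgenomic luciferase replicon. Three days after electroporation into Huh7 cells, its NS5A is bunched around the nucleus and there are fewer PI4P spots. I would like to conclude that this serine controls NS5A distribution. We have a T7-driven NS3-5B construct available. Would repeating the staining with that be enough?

It would help, but some NS5A mutants cluster under T7 expression and look normal in replicons. A normal plasmid result would not settle things either. You need to see what an eightfold replication loss does by itself.

Find two comparably weak replicons with mutations in a functionally separate region, such as domain II. Divide each one's 72-hour luciferase by its four-hour reading, express that relative to the wild-type ratio, and confirm by blotting that NS5A drops as much as in your mutant.

Stain these alongside wild type, your mutant, its phosphomimetic and a polymerase-dead background sample. In randomly selected positive cells, measure the shortest distance from each spot to the nuclear edge. Compare cell summaries across independent electroporations.

If the weak controls stay dispersed, reduced replication alone does not explain your clustering. If they bunch up, specificity is unproven. Count PI4P spots separately and give them less weight, because their number can fall without redistribution.

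Experience differs among labs, so verify how these controls behave in your hands.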